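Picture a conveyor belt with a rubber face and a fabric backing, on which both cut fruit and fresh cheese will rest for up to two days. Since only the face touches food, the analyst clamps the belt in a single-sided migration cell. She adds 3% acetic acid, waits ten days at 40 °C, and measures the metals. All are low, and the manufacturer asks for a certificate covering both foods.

A certificate issued now would declare the belt fit for cheese on evidence that covers only acidic, watery foods. Rubber that passes easily in acid may fail for lead or nickel in 50% ethanol, the customary dairy simulant. The cell controls which surface gets wet, but it cannot make acid the worst case.

So mount fresh replicate discs, and expose one set to each liquid for ten days at 40 °C at the same area-to-volume ratio. Run blank cells for both, especially as the cell's own seals may release metal, and set quantification limits separately. Add an internal standard, dilute tenfold with 3.5% nitric acid, sonicate off the ethanol for 90 minutes at 70 °C, and restore the volume for ICP-MS.

For each metal, hold the greater of the two results against its limit. Acid may decide zinc while ethanol decides lead. Too few formulations have been examined to predict which way your belt will go, and simulants only approximate food, so verify a costly failure with the cheese itself.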